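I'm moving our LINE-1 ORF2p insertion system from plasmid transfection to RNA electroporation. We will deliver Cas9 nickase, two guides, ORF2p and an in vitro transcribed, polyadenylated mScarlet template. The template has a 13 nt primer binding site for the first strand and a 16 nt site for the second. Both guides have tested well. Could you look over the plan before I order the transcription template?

Lengthen both binding sites to about 30 nt before ordering. Your RNA still carries poly(A), which ORF2p favors, and the enzyme extends mismatched primers. First-strand synthesis can therefore apparently start on the tail. With 13 nt, that junction may be only half clean while the other exceeds 95%, and the cells still fluoresce. Expect roughly 80% clean reads at 30 nt with similar efficiency, whereas 50 nt costs insertions. These estimates rest on one locus, so sequence each junction separately after electroporation.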